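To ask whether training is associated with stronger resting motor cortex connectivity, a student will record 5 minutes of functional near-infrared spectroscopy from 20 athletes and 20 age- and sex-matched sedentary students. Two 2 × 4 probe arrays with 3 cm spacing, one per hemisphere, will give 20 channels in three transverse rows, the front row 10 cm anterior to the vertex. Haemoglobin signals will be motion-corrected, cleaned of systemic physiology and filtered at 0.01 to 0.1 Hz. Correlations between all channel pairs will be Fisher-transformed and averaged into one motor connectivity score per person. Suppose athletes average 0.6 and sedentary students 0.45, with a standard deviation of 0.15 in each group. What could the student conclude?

Haemoglobin contributes to a channel only while passing through the tissue between and beneath its source and detector. Over the five minutes, its oxygenation there follows the demands of nearby neurons, so the first question is which neurons those are.

Primary motor cortex lies roughly beneath the vertex at the midline and runs sideways and slightly forwards, with premotor areas a few centimetres ahead. A transverse 2 × 4 array at 3 cm spacing is only 3 cm deep, putting its channel rows about 10, 8.5 and 7 cm anterior to the vertex. On an adult head, Fz is roughly 7 cm forward. The sampled blood is therefore serving mainly prefrontal cortex, with the rear row perhaps approaching premotor territory. Each channel senses only a centimetre or two around its position, too little to bridge the distance to primary motor cortex.

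Blood also passes through the scalp and carries pressure and breathing fluctuations that can differ with fitness. The planned physiological cleaning reduces this concern, although it cannot correct the location.

The difference of 0.15 is one standard deviation, giving t(38) of about 3.2, p of about 0.003 and a 95% interval of roughly 0.05 to 0.25. The student could conclude that these athletes have stronger resting connectivity over mainly prefrontal cortex, without establishing that training caused it. The score would not answer the motor cortex question. For that, the arrays should be centred on C3 and C4 before recording, ideally with positions digitised and coverage confirmed by finger tapping.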